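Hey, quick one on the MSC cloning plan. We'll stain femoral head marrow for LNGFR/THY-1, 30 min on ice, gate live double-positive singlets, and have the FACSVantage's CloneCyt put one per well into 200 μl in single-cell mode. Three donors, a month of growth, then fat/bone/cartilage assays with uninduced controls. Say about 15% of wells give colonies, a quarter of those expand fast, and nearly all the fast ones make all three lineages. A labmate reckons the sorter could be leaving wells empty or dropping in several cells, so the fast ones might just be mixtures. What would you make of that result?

Think about the trip each cell takes. It sits on ice for half an hour, passes through the nozzle, and lands alone in 200 μl of medium. Some cells will be damaged, miss the well or never attach. Those wells stay blank, so your 15% may understate the true colony-forming ability, but empty wells can't create a fast or trilineage colony.

To arrive with company, a cell must either stick to another and slip through the singlet gate, or share a drop despite single-cell mode rejecting coincident events. Your fast colonies occupy nearly 4% of all wells. Even if a generous 2% of wells received two cells, each with a 15% chance of growing, both would grow in only about 0.05% of wells, or roughly one fast colony in eighty. Sticky pairs might survive better, but they would have to be both common and unusually successful to explain your result. A second founder also gives just one doubling's head start over a month.

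I'd read it as showing that about 4% of sorted double-positive cells found fast-growing clones, nearly all of them tripotent in vitro. An occasional mixture is possible but wouldn't change that. Inspecting some wells just after sorting would give your labmate a direct check.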